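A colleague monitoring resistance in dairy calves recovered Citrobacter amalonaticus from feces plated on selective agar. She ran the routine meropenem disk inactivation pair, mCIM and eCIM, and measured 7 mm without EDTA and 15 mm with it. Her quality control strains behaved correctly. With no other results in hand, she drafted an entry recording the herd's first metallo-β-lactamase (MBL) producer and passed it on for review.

Most people would subtract the zones, see at least 5 mm and approve the entry. However, the assay is roughly 500 times denser than broth microdilution, which can let a feeble chromosomal serine enzyme use up the disk. EDTA and meropenem together may also stall susceptible cells, sparing the drug without inhibiting any enzyme. This explanation is inferred from very limited evidence in C. sedlakii, so she needs to test whether it applies here.

She should record both zones as positive, with carbapenemase and class unconfirmed and further results pending, while the farm keeps interim precautions. Selective growth does not establish resistance, so she needs carbapenem and ceftazidime-avibactam MICs and carbapenemase PCR. Resistance plus an MBL gene would justify her draft.

Above all, reassuring results would not justify deleting it. Producers of the MBL IMP-27 can have low carbapenem MICs, ceftazidime-avibactam susceptibility and negative PCR. Dismissal requires inhibitor tests or sequencing. She should proceed as follows, with serine and MBL controls throughout because no follow-up cutoffs are validated.

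1. Compare imipenem with imipenem-relebactam disks in the mCIM. Rescue by relebactam favors a serine enzyme.
2. Test without growth by holding a 10 µL loopful and a meropenem disk in 400 µL water for two hours, with and without 50 mM EDTA. Plate the disks and see which control the isolate resembles. Ignore the 5 mm rule, as this EDTA concentration probably inhibits the indicator.
3. Look for synergy between neighboring EDTA and meropenem disks on the isolate's own lawn. Its absence weighs against an MBL.
4. Halve the mCIM inoculum serially, and determine MICs across 5 × 10^5 to 10^8 CFU/mL. Activity lost within a few dilutions suggests an inoculum effect without excluding a carbapenemase.
5. If doubt remains, sequence for overlooked IMP variants, GES or IMI, and inspect read depth for extra copies of the chromosomal β-lactamase gene.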